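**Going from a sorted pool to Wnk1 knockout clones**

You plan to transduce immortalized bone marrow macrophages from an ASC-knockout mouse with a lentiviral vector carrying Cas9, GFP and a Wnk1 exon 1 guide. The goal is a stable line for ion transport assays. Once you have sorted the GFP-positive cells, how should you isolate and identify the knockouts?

Use ordinary single-cell cloning. Wnk1 nulls go unrecovered in this cell type when the NLRP3–ASC–caspase-1 pathway is complete, but your cells lack ASC, so that barrier is absent.

Seed one cell per well, expand 18–36 clones, and sequence the target site, expecting roughly 20% to be null. Check candidates by immunoblot beside the parent, using a 4–20% gradient gel and a 16-hour transfer at 20 V and 4 °C. Freeze the clones that have no intact allele and no WNK1 band.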